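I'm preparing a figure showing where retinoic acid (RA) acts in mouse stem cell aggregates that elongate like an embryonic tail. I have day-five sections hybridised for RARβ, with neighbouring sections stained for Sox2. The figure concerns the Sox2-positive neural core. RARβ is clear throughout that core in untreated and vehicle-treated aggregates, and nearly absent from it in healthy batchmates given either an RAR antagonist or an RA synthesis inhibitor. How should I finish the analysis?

You can make the figure from your RARβ sections. This gene causes trouble when a tissue responds to RA yet barely expresses it, and staining somewhere else is taken as reassurance. The late chick tailbud is such a tissue and calls for Crabp2. In your aggregates, though, the core itself stains and loses that stain under two different blocks. You already have the evidence that RARβ reports endogenous signalling where you are mapping it.

Outline the core on each Sox2 image and transfer the outline to the neighbouring RARβ section. Compare only slides developed together and photographed with identical settings. With treatment labels hidden, grade the core as strongly stained, weakly stained or unstained. Treat each aggregate as one specimen, and check that the pattern recurs in independent cultures.

Present the vehicle image beside both inhibitor images, and state that the neural core shows RA-dependent RARβ expression on day five. Avoid converting darkness into RA concentration or extending the claim to unstained tissue outside the core.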